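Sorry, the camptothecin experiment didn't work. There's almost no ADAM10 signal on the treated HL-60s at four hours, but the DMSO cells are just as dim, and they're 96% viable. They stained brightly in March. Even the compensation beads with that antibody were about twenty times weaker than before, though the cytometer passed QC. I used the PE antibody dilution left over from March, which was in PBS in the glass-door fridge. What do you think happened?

Your diluted antibody has almost certainly gone off. The beads bind it regardless of ADAM10, so their twentyfold drop points to the reagent. Light through the glass door can bleach PE, and dilute antibody in plain PBS sticks to the tube. The camptothecin may have worked perfectly well.

Here is what I'd do next:

1. Stain beads and untreated HL-60s with the old dilution and a fresh one from stock, using the March settings. If the fresh one is bright, discard the old one.
2. If both are dim, try another PE antibody that the beads can capture. A bright result means you need new ADAM10 stock, while a dim one means you should check the beads and your saved PE settings.
3. Once staining is back, repeat the four-hour treatment with a viability dye and annexin V (in calcium-containing buffer) or a caspase readout. This confirms the drug worked and lets you compare ADAM10 on apoptotic and healthy cells separately. If your clone is 11G2, confirm any drop on apoptotic cells with an antibody to another epitope before calling it protein loss. Its epitope seems to become hidden on apoptotic T cells, and HL-60s might do the same.
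4. From now on, dilute antibody on the day in PBS with 0.5 to 1% BSA, and keep the stock in a dark box at 4°C. Never freeze PE.

I wouldn't use this run's ADAM10 values, but look at the scatter plots. A shrunken population in the treated sample would suggest that your dose and timing are about right.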